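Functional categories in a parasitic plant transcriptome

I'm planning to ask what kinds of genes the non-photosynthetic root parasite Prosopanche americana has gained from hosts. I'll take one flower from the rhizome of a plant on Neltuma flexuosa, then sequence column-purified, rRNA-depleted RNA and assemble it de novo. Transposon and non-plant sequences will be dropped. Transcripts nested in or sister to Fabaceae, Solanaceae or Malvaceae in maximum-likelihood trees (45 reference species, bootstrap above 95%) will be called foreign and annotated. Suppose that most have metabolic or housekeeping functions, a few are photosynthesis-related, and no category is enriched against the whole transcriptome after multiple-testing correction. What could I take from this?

Host RNA is the first thing I would weigh, because it would pass your tree test as Fabaceae. However, the flower arises from the parasite's own rhizome, away from the host connection, so host material should be a trace at most. The attached host tissue is also root, which is a poor source of photosynthesis transcripts, and Neltuma cannot explain Solanaceae or Malvaceae placements. Carry-over or mobile RNA is therefore unlikely to set the overall pattern. Checking for near identity to Neltuma would flag the odd exception.

The other limit is the number of genes. With, say, 100 foreign genes, a category making up 5% of the background would contribute about five, and would need roughly a threefold excess to survive correction. Modest preferences could be missed, although a dominant one should show.

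You could reasonably conclude that the putatively host-derived genes expressed in this flower cover mostly ordinary metabolic and housekeeping functions, with no detectable bias relative to the transcriptome. That is compatible with largely indiscriminate acquisition, without proving it or describing silent transfers. The few photosynthesis-related transcripts do not imply photosynthesis or a useful function, and I would confirm them in genomic DNA before featuring them individually.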